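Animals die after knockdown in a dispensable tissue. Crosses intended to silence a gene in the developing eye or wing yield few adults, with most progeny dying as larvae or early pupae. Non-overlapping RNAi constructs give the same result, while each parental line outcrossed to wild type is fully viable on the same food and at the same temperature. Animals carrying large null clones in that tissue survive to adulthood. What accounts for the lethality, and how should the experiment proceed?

The driver is most likely also active in a vital tissue that needs the gene. Many eye and wing GAL4 lines are expressed elsewhere, including the nervous system, gut or ring gland. Independent hairpins argue against off-target effects, the healthy outcrosses clear the parental lines, and the surviving null clones suggest that loss in the intended tissue is tolerated. Less likely, knockdown throughout a disc causes enough damage to disrupt pupariation, whereas mosaic discs compensate.

Cross the driver to G-TRACE, or to UAS-GFP for current expression alone, and examine embryos and dissected larvae. Then knock the gene down with drivers specific to the suspect organs to see which reproduces the death. Rescue by blocking GAL4 there, for example with elav-GAL80 for neurons, confirms the source and may give you a usable stock.

For the experiment itself, try a second, more restricted driver, such as nubbin-GAL4 for the wing pouch or GMR-GAL4 for the differentiating eye, and check its expression too. If death persists, add temperature-sensitive tub-GAL80, rear at 18°C and shift to 29°C for about 48 hours before dissecting wandering larvae. Simply rearing cooler or omitting UAS-Dicer-2 may also help, at the cost of weaker knockdown.

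Your null allele is the best fallback, using ey-FLP or Ubx-FLP with a Minute or cell-lethal chromosome to make the tissue almost entirely mutant. That also tests whether loss across the disc is lethal. Avoid basing conclusions on the rare RNAi survivors, since they probably had the weakest knockdown.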